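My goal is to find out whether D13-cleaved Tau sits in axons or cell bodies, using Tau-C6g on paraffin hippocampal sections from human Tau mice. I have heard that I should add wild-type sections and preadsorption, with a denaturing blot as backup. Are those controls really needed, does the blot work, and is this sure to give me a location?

Best answer: Yes, you need them. Tau-C6g stains wild-type sections despite the epitope's reported absence from mouse Tau. And yes, the blot detects Caspase-6-digested recombinant Tau. Whether it works for brain is still open, so no band means no verdict.

A location is not guaranteed, because the stain may fail. After eliminating no-primary background, demand blank wild-type hippocampus, plus a signal that preadsorption with digested Tau removes and undigested Tau spares. Compare axons with cell bodies if all that holds, and otherwise leave the location unassigned.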